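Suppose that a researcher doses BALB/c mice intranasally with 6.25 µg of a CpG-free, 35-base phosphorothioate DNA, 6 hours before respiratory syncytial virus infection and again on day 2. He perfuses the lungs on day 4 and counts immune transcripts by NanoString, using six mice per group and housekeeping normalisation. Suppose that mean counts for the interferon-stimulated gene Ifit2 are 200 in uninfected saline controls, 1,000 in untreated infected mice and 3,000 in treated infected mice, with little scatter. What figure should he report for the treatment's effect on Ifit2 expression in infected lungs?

The comparison you need is between treated and untreated infected mice, since those groups differ in the treatment. Dividing by the uninfected saline value gives 15-fold, but that combines the effects of infection and treatment.

One thing worth weighing is whether the DNA induces interferon-stimulated genes by itself. Lacking CpG makes strong TLR9 stimulation less likely, though it doesn't guarantee that a phosphorothioate is inert, and there is no uninfected group given DNA alone. To explain the whole difference additively, the DNA would need to contribute 2,000 counts, ten times the resting level, two days after the last small dose. That seems unlikely. More importantly, even if it did, those counts would still be an effect of the treatment in infected lungs. The missing group limits what he can say about mechanism, but it doesn't alter this figure.

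You might also wonder whether recruited immune cells distort the housekeeping normalisation. The reference genes would have to shift about threefold between the two infected groups to erase the result, which is implausible for a reasonable panel. Recruitment could contribute to the Ifit2 signal itself, so the result describes whole lung rather than expression per cell.

He should report a threefold increase in Ifit2 transcripts in treated versus untreated infected lungs on day 4, from 3,000/1,000, or a log2 fold change of about 1.6. He would need the DNA-only group only to go further and claim that the treatment specifically amplifies the response to the virus.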